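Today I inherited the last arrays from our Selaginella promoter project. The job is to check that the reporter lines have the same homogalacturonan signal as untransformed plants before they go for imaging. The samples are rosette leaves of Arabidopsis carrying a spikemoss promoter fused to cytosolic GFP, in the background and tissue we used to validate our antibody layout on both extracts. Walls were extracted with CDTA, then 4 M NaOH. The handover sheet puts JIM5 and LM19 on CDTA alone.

The word Selaginella makes me stop and ask whose walls are in these tubes. If they were spikemoss walls, I would put both antibodies on NaOH first, since CDTA releases little of that pectin. I would keep JIM5 there too, because it can go on detecting homogalacturonan after strong alkali despite its preference for partly esterified chains.

But these are Arabidopsis leaf walls. The only spikemoss contribution is a promoter driving a fluorescent protein in the cytosol, which gives me no reason to expect spikemoss extraction behavior. Our layout has already been verified for this background and tissue, so I will follow the sheet.

I will probe the reporter and untransformed CDTA samples in the same session, with a control lacking primary antibody. Then I will subtract background, choose unsaturated spots representing equal starting wall mass, and average the technical replicates within each plant. Each line gets compared with the untransformed plants for JIM5 and LM19 separately. I will write the result up as relative CDTA-extractable homogalacturonan signal, with its uncertainty.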